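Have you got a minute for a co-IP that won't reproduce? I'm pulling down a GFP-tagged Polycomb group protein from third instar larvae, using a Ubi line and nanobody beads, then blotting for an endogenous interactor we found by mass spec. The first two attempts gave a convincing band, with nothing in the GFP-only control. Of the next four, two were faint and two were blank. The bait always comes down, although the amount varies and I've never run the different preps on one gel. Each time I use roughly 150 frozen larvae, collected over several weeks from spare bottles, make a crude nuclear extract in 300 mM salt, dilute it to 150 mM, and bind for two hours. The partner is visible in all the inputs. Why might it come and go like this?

My best bet is that your extracts vary in how much intact complex they contain, leaving the partner near the detection limit. Bait recovery already varies, and spare bottles add differences in age, crowding and possibly transgene dose. Run your leftover inputs and eluates from all six on one gel and probe for both proteins.

If the partner tracks the bait, it's a yield problem. Collect wandering larvae of one genotype from uncrowded, timed lays at one temperature, check their GFP, and match extracts by protein, starting with 1 to 2 mg per 25 µl of bead slurry. Some Ubi transgenes give more protein at 18°C than at 25°C, so if your bottles came from both, blot larvae from each to see whether yours does. Check the flow-through too, since excess bait or cleaved GFP can compete with the complex for beads.

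If the failures show bait breakdown products, suspect gut proteases or thawing. Snap-freeze single-use batches, grind under liquid nitrogen, and add the powder straight to cold buffer with fresh inhibitor cocktail and PMSF. Do the IP that day.

If there's plenty of intact bait but no partner, the complex is probably falling apart during extraction or washing. It may be marginal at 300 mM salt, and dilution won't necessarily reassemble it. Split one batch of nuclei between your usual method and 150 mM salt with Benzonase and 2 mM magnesium chloride for an hour at 4°C. Give both three quick washes in 150 mM salt with 0.1% NP-40. Keep the ratio of buffer to pellet fixed, because pellet size changes the final salt concentration. If the band disappears only with Benzonase, DNA or RNA may be bridging the proteins, which could also explain the variability.

Should it stay erratic, switch to overnight embryo collections, which give much cleaner nuclear extracts, or crosslink nuclei with 1 mM DSP in an amine-free buffer. Keep the GFP-only control alongside, and aim for three independent preps under the final conditions.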